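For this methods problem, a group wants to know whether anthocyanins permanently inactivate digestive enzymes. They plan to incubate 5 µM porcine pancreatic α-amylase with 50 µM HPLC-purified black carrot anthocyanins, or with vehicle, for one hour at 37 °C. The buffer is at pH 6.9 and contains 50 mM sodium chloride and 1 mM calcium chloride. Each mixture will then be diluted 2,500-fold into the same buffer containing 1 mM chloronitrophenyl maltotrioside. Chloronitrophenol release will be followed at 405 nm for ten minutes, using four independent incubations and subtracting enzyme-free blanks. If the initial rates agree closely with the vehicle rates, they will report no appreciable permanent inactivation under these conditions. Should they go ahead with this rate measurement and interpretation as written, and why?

I first want to know whether dilution separates reversible inhibition from lasting damage. The enzyme falls to 5 µM/2,500 = 2 nM and the anthocyanins to 50 µM/2,500 = 20 nM, well below the micromolar or higher concentrations at which they usually inhibit. Unexpectedly tight or slowly released binding could persist, but that would lower the rate, so it would not undermine a conclusion drawn from matching rates.

Could real inactivation be hidden? There are 50/5 = 10 anthocyanin molecules per enzyme, enough for stoichiometric modification to show. With 1 mM substrate and nanomolar enzyme, the initial rate should be proportional to the surviving active enzyme. Chloronitrophenol absorbs well at pH 6.9, while the residual pigment is too dilute to matter, and the blanks remove spontaneous hydrolysis.

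I also wonder whether the vehicle control might decay and mask a difference. However, calcium, chloride and near-neutral pH support this enzyme's stability and activity, and they remain the same after dilution.

Anthocyanins can change form and degrade at this pH. Yet those from black carrot are largely acylated and comparatively stable, and any breakdown during the hour is part of the exposure being tested. A small substrate might miss altered starch binding away from the active site, but it directly tests whether the enzyme remains catalytically competent.

None of these gives me a convincing route from appreciably inactivated enzyme to closely matching rates across four independent incubations. I would go ahead as written. I expect activity to recover, with moderate confidence, and I am highly confident that close agreement would justify reporting no appreciable permanent inactivation of this amylase under these conditions.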